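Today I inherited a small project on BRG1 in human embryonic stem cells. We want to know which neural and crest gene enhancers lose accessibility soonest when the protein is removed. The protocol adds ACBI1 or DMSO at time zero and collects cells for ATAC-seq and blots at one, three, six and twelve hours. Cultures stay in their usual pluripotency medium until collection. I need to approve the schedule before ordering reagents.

Dosing a day ahead matters when a differentiation cue starts a decision that could get under way before depletion takes effect. These cells remain in pluripotency medium, so there is no cue to get ahead of. Drug addition is itself the event I am timing, and pretreatment would obscure the earliest changes. I will approve the schedule as written, compare each sample with its time-matched DMSO control, and use the blots to relate accessibility changes to protein loss. My interpretation will acknowledge that ACBI1 also targets SMARCA2 and PBRM1.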